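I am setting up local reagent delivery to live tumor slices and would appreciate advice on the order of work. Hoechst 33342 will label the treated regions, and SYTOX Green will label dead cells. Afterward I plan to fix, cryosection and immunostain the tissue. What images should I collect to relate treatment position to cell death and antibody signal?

Collect three sets, because a single final image will have lost both dye patterns. Wetting the fixed cryosections sends Hoechst and SYTOX Green into all nuclei.

First, measure SYTOX Green on the washed, intact slice before fixation. Next, record Hoechst and the tissue outline in dry sections, with no buffer or mountant. Finally, immunostain and image again. Overlay the section images using tissue shape, independently of the antibody response. This is a practical alignment, although its precision remains unsettled. Use the middle of each dry Hoechst band as your treatment position.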